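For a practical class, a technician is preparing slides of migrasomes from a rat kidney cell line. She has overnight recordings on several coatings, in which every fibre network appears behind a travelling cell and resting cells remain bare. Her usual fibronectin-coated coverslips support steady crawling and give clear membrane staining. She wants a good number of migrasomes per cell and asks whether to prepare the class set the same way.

Migrasomes grow on retraction fibres, so their total is the sum of those left by crawling and those left by edges withdrawing in place. When the second term is substantial, as in primary human mesenchymal stromal cells, poly-L-lysine can outyield a coating chosen for migration. Here the recordings show that resting cells contribute nothing on any surface tried. The total reduces to the crawling term, and a coating that supports crawling is the sensible choice. She should prepare the class set on fibronectin as usual.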